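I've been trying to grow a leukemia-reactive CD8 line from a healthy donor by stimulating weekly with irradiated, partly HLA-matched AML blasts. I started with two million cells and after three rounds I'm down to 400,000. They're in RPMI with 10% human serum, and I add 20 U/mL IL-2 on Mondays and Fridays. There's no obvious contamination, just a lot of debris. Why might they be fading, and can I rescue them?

Most likely the irrelevant cells are dying, as expected, while the few reactive ones get too little support to replace them. AML blasts costimulate poorly, and 20 U/mL IL-2 alone is lean. Suppression by the blasts and overly frequent restimulation come next. A rescue is worth trying.

Remove debris over Ficoll, accepting some loss, and plate 50,000 to 100,000 cells per round-bottom well with IL-7 and IL-15 at 5 to 10 ng/mL each and IL-2 at 50 U/mL. Change half the medium every two to three days and rest them for a week. Then restimulate every 10 to 14 days with one blast per four T cells, plus irradiated donor PBMC feeders.

Before expanding, stain a small aliquot for viability, CD3, CD8 and CD137 after 24 hours with and without blasts. If there is a clear response, sort those cells and expand with 30 ng/mL OKT3, a 100-fold excess of irradiated feeders and IL-2. If there isn't, try anti-CD3/CD28 beads with and without blasts. Growth only without blasts suggests suppression, growth in both suggests poor priming, and no growth means restarting.

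For a restart, use 10 million or more naive CD8 cells, blast-loaded donor dendritic cells and 30 ng/mL IL-21 during priming. Check any line against the patient's nonleukemic cells, since it may simply recognize mismatched HLA.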